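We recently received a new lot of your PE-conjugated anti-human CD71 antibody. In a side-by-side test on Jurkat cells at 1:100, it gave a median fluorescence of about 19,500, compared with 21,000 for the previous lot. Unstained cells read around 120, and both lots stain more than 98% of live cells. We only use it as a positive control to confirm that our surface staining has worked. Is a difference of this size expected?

Yes, that's expected. The new lot is about 7% dimmer, which is well within normal variation for a PE conjugate. Small differences in conjugation or antibody concentration can produce a shift of that size, as can pipetting between two tubes stained from the same vial.

Your signal is still about 160 times the unstained reading, with more than 98% of live cells positive, so it does everything you need from a staining control. Carry on at 1:100, with no need to titrate again or repeat the comparison.

Note the lot number and new median as your reference for those cytometer settings, and keep the vial in the dark at 2 to 8 °C, since freezing damages PE.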